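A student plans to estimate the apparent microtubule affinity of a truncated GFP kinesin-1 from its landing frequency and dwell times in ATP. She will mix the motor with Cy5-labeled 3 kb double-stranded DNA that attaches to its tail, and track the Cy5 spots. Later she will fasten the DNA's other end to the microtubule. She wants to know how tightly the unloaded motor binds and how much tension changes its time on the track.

**1. Can the Cy5 dwell times stand for the motor alone?**

She cannot assume so. At least one truncated kinesin-1 runs about 1.5 times as long when it trails free 3 kb DNA. The size is uncertain, and sampling or scoring may contribute to the gap. Because apparent Kd = k(off)/k(on) and k(off) = 1/τ, where τ is the mean dwell, such lengthening would lower Kd by about a third at an unchanged landing rate.

**2. How should she collect and analyze the data?**

She should film GFP and Cy5 together in about three independent chambers containing motors with and without DNA. She can plan for 1.5 times the bare duration, while choosing illumination, movie length and microtubules that accommodate a doubled mean.

She then sorts runs by Cy5 signal and applies one minimum duration, t₀, to both groups. For exponential dwells, τ is the average retained duration minus t₀. She resamples the runs with replacement, refits, and takes the middle 95% of the resulting τ(DNA)/τ(bare) values. A wide interval calls for more runs.

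For each group, she multiplies the landing count by exp(t₀/τ) to allow for missed short runs. Dividing by microtubule length, observation time and that group's own concentration gives k(on). Then 1/(τ × k(on)) is an apparent affinity constant on a per-length basis.

**3. What should she compare with the anchored motor?**

She must measure stalls directly, since the free-DNA factor does not apply to a taut tether. Kinesin-1 stalls can be about triple the bare duration yet only double the free-DNA duration, and which baseline is truer remains open. If her interval is narrow and around 1, a single dwell reference suffices. Otherwise, she should report both affinities and give stall duration relative to each unloaded dwell.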